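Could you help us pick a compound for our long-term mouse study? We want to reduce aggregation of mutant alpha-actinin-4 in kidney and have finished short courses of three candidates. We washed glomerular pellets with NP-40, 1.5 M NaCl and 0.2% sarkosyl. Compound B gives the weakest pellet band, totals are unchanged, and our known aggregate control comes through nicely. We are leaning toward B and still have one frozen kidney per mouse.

Hold off on choosing B. Alpha-actinin-4 binds F-actin, which your washes leave in the pellet. B may simply reduce the bound pool, with aggregates unchanged or even increased. Your control shows that aggregates survive, but cannot show that functional protein was removed.

1. Pilot a harsher extraction at 0–4 °C. Lyse twice in 0.5% Triton, wash twice in 1.6 M sucrose with Triton, and incubate for 16 hours in 1 M NaCl with DNase I, magnesium and calcium. Wash without DNase, then twice in 0.5% sarkosyl. After lysis, spin at 130,000 × g for 45 minutes each time. Raising sarkosyl alone may not suffice.
2. Adjust the washes until actin is undetectable and your aggregate control remains. Everything depends on meeting both conditions.
3. Blot total, mild and stringent fractions from every mouse, scoring faint bands blind as present or absent.
4. Rank compounds against vehicle using the stringent fraction, remembering that it loses some real aggregates.

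Evidence for this reversal is limited, so B may still win. Your paired fractions will test that.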